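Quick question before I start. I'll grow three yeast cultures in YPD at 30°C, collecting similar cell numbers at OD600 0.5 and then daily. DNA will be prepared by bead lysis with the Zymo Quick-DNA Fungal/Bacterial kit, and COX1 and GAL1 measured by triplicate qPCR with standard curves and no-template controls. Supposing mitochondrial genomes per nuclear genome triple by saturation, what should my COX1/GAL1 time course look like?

GAL1 counts nuclear genomes and COX1 counts mitochondrial ones, so differences in cell number or total yield divide out. Could the extraction favour one genome as the cultures age? Stationary cells have tougher walls, but an unbroken cell withholds both genomes, and a broken one releases both into the lysis buffer. Beating also shears both into broadly similar fragments, so the column has little basis for separating them. Any constant preference cancels when you normalise to the first sample. To hide or mimic a tripling, relative recovery would have to shift severalfold with growth stage, which is unlikely with identical processing and similar cell numbers.

As for timing, glucose is still plentiful at OD600 0.5 and usually runs out within the next day, after which the cells respire ethanol. Daily sampling may therefore catch much of the rise in the first interval or two.

With each culture's first sample set to 1, expect COX1/GAL1 to climb and level off near 3, with COX1 coming up about 1.6 cycles earlier relative to GAL1.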